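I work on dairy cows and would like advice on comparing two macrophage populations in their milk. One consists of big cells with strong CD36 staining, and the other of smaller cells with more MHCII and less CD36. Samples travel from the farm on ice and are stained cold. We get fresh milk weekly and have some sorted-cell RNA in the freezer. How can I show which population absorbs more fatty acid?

Leave the ranking open until you have fed them a probe. In naive mouse peritoneum, small MHCII+CD206+ macrophages outdo the bigger, CD36-brighter residents at uptake, and MHCII-high cells display extra CD36 after just 20 minutes at 37 °C. Cattle may differ, so test it.

From your next collection, wash away the milk fat and suspend one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Allow 20 minutes at 37 °C, wash twice in cold BSA buffer, stain for viability and subset markers, and acquire straight away. The within-cow difference in BODIPY above background is your answer.

Alongside, stain CD36 with and without matching warming. A background-subtracted warm/cold ratio above one in either subset suggests your routine stain misses available receptor.

Use the RNA for CD36 and PPARG, and stain permeabilized cells with a bovine-reactive CPT1A antibody. Together with mitochondrial potential, these point correctly in mouse peritoneum, though they are only supporting evidence in milk.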